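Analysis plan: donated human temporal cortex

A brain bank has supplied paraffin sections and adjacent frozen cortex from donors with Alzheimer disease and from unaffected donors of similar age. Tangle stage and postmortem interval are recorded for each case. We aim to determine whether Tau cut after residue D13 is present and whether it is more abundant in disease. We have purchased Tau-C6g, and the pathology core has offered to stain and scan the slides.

We will assess cleavage by denaturing immunoblot of the frozen cortex, with Caspase-6-digested recombinant Tau on every gel. Slide scores cannot answer the question. In paraffin material, Tau-C6g labels mouse brain devoid of its epitope, and its staining of Alzheimer tissue can survive preadsorption with cleaved Tau. Differences between donors could therefore reflect another molecule entirely.

1. Extract coded cortical samples in RIPA buffer with protease and phosphatase inhibitors. Include Tau-knockout mouse brain as epitope-free tissue, recognizing that it cannot exclude a cross-reaction unique to humans. Unaffected donors cannot be assumed to lack the fragment.

2. Generate the reference by combining 200 ng of recombinant human Tau with 330 ng of active Caspase-6. Prepare one-hour and four-hour reactions at 37°C, plus enzyme-free controls.

3. Test whether cleaved donor Tau is detectable. Heat some extract for five minutes at 95°C, clear it by centrifugation, and precipitate the supernatant with acetone. Redissolve it in caspase buffer and digest 100 µg as above, reserving some untreated.

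4. Separate these preparations and 20 µg of each donor extract by SDS-PAGE. Transfer and apply Tau-C6g overnight at 4°C, titrated so that recombinant Tau is visible only after digestion.

5. On companion blots, check that digestion removes the Tau12 epitope (residues 9–18) while total Tau remains.

6. Call a donor positive for a Tau-sized band that appears in neither knockout brain nor intact recombinant Tau. Compare detectable bands between groups relative to total Tau, taking postmortem interval into account.

7. Record all other donors as indeterminate. The antibody can fail on brain Tau that has lost its N-terminus, so a strong reference band does not validate a negative. If step 3 yields no band, we will state that sensitivity in tissue was not demonstrated.

Support for these choices is thin, and the blot may not detect naturally occurring cleavage. We will reconsider histology if another protocol leaves epitope-free tissue blank and preadsorption abolishes its signal.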